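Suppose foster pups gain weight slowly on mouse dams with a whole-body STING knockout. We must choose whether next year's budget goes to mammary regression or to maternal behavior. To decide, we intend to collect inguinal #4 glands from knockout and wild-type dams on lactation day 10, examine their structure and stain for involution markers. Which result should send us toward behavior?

Turning to behavior assumes you have excluded involution, yet each slide describes only its own gland. In these knockouts, thoracic #3 involutes by day 10 while #4 markers remain normal. Your decision therefore needs both glands from every dam, each compared with position-matched controls. Look for alveolar loss with increased pSTAT3 and cleaved caspase-3 and decreased pSTAT5. If either gland shows this, fund the mammary work, since regression is a likely contributor to slow growth. If neither does and the other three pairs look normal, pursue other causes, including behavior.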